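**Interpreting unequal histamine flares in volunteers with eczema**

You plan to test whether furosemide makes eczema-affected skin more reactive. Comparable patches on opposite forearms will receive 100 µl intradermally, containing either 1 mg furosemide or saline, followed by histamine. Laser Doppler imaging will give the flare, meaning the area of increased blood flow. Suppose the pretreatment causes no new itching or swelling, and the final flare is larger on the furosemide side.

**Possible problem:** Some of that area could come directly from the pretreatment. In healthy human forearm skin, 1 mg furosemide produces about twice as much flare as saline, unaccompanied by itch or swelling. Even there, results depend on the lab, and the effect has not been established in diseased skin. If it carries over to eczema, comparing only the challenged sites could make unchanged histamine reactivity look increased.

**Check:** The decisive measurement is an image of the pretreatment with no challenge after it.

1. Choose comparable patches on opposite forearms in a small group of volunteers with eczema.
2. Record a 25 cm² baseline image at each patch.
3. Inject 100 µl of your furosemide preparation on one side and 100 µl of 0.9% saline on the other.
4. Repeat the images every minute for ten minutes, recording itch and swelling as separate outcomes.
5. Add two standard deviations to each site's mean baseline pixel value. Measure the continuous area around the injection that lies above this level.
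6. Find the furosemide-minus-saline difference for each volunteer. Include more volunteers if the estimate is inconclusive.

**Action:** When the two flares are closely matched and neither injection provokes itch or swelling, continue with injected saline as your control.

When the responses differ, try an expanded design first. Give each solution with and without histamine, and examine the formulation using an extra site with pH-matched vehicle. Subtract the furosemide-minus-saline difference without histamine from the same difference with histamine. A remainder near zero does not show that reactivity is unchanged, as overlapping flare areas are not necessarily additive. Describe the data as suggesting sensitisation only if the remainder is clearly positive, and otherwise report just the difference in total flare.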